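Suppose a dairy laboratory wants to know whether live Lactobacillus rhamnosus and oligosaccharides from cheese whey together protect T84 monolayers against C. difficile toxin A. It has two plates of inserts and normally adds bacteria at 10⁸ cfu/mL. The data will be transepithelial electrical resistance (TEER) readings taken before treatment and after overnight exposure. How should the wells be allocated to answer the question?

Start from what produces the final reading. Toxin lowers TEER, and the pair opposes that fall, but its effect is not proportional to bacterial number. Protection peaks at a starting 10⁵ cfu/mL, remains considerable tenfold to either side, and vanishes above 10⁷, for unknown reasons. At 10⁸, a working pair and a useless pair therefore give the same answer.

It follows that the wells must cover a range. Use tenfold steps from 10⁴ to 10⁸, each with and without 5 mg/mL of lactose-depleted oligosaccharides. The dose must be chosen from the combination, since bacteria alone protect weakly and peak a hundredfold higher.

Antibiotics or physical separation abolish protection, so put the bacteria directly on the cells in antibiotic-free medium. Pretreat for 2 hours, then challenge for about 20 hours with enough toxin to leave unprotected wells at 20% of baseline. Reserve wells for toxin only, oligosaccharides plus toxin, and 20% MRS broth plus toxin as a positive reference.

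Divide each final TEER by its baseline. If a lower inoculum retains more, confirm it and adopt it.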